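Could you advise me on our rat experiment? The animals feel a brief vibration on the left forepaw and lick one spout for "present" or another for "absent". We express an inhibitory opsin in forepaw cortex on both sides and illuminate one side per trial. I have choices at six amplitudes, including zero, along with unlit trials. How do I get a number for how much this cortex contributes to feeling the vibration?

Most people would treat left-cortex silencing as the control. But ipsilateral silencing can favor "present" and contralateral silencing "absent", inflating their difference.

Interleave left, right and simultaneous bilateral silencing, matching light per site. For each, fit logit P(present) = b0 + b1 × amplitude, and compare with unlit trials. Labs report mixed results, so check that bias (b0) and false alarms shift oppositely with each side and return to baseline bilaterally. If so, your number is the bilateral loss in sensitivity (b1). It may be much smaller than one-sided silencing suggests.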